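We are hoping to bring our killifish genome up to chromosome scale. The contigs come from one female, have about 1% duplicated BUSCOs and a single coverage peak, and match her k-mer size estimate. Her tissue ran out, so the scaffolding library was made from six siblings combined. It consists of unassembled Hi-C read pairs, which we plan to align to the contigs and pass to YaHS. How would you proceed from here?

Proceed with the standard Hi-C workflow. Pooled scaffolding material is a concern for gene counts when it has been assembled into a guide containing several haplotypes, such as a Supernova megabubbles file, and the scaffolder imports or repeats sequence to follow that guide. Alleles can then appear as separate genes.

Your siblings contribute only read pairs. YaHS uses their contacts to break, order and orient the female's contigs, and it fills the joins with Ns. No sibling sequence enters the reference, and your measurements already indicate that her contigs are nonredundant. There is therefore no need to replace the library or purge anything.

Align the pairs with settings suited to Hi-C, remove PCR duplicates and ambiguous alignments, and run the scaffolder. Review the contact map and correct misjoins or reversed contigs, then compare the number of large scaffolds with the karyotype if it is known. Finish with your normal assembly statistics. Ungapped length and BUSCO scores should stay almost unchanged, and you can then move on to annotation.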